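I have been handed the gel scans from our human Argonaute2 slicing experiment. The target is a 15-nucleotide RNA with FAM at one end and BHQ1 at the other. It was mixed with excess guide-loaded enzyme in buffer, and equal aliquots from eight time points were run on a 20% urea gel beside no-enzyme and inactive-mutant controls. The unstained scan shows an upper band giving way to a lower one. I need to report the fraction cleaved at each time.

I need f, the product's brightness per mole divided by the intact RNA's. My first impulse is to calculate it from the dye spacing, but BHQ1 can lose most of its quenching during denaturing electrophoresis, probably through chemical modification. Intact RNA can end up more than half as bright as product. A FRET or solution factor could then make a half-cleaved sample read as a fifth or less. Skipping correction errs upward, though by much less.

The evidence for this behavior is narrow, so I will get f from these lanes. After locating intact RNA with the controls and subtracting background, I will fit product and substrate with one shared k:

P(t) = Pmax × (1 − exp(−kt))

S(t) = C + (S0 − C) × exp(−kt)

S0 is the starting substrate signal and C is its plateau. Signal gained over signal lost gives f = Pmax/(S0 − C), and each fraction cleaved is P/(P + f × S).

Finally, P + f × S should hold steady. A rise means my f is too small, while a fall means it is too large or I am losing RNA.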